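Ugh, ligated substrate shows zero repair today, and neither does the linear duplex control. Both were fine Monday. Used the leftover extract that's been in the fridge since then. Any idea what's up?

It's almost certainly the extract. Repair extracts often lose activity within hours to a day at 4°C, and two different substrates failing together points to something they share. Thaw a fresh aliquot from the −80°C freezer and rerun, and don't remake the substrate yet.

The possibilities, in order, are these:

1. The extract died in the fridge. Enzymes lose activity, proteases keep working and the ATP runs down. Adding fresh ATP is unlikely to restore it reliably, so I wouldn't use it for data.

2. A shared reagent is bad or was left out. If fresh extract also fails, remake the reaction mix with new ATP, phosphocreatine, creatine kinase, dNTPs and DTT, and check that the magnesium went in. The regenerating system is a good suspect if it also sat in the fridge.

3. The readout failed. If repair is scored by restriction digestion, a dead enzyme looks just like zero repair, so check that it cuts DNA with the repaired sequence. If you score incorporation, check the label and detection with a known positive sample.

The quickest test uses just the linear duplex, to spare your ligated substrate. Set up fresh extract with fresh mix, fresh extract with today's mix, fridge extract with fresh mix, and a no-extract control. Run one of Monday's products alongside if you have any left. If both fresh extract reactions work and the fridge one doesn't, you have your answer. If only fresh extract with fresh mix works, replace today's mix too. If Monday's product also looks negative, it's the readout.

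Should everything fail with a working readout, try another extract batch and check that the input DNA is intact and was recovered after cleanup.

For next time, snap-freeze the extract in aliquots sized for one experiment, thaw them on ice just before use, and discard the leftovers. Any results from the fridge extract since Monday are worth repeating, since partial activity loss can look like a real effect.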